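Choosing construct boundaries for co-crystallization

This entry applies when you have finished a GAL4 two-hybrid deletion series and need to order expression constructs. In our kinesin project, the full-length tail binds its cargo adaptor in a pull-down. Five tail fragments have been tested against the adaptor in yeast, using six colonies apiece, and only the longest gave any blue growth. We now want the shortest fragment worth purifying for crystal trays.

Most people would order the longest fragment and drop the rest. However, a true binder may switch on the reporters in just 5–20% of co-transformants. At 10%, six picks miss it about half the time, so the shorter fragments remain candidates.

1. Patch 100 separate colonies per construct onto reporter and plasmid-selection plates, starting with the full tail. Its responding fraction shows whether the fragments need larger samples.
2. Keep colonies unmixed, because pooling disguises rare responders as marginal growth.
3. Plate both empty-vector controls in equal numbers to measure background.
4. After three to five days, divide blue, growing patches by viable colonies. Compare with controls using Fisher's exact test, since small excesses can arise by chance.
5. Transform again and retain fragments whose excess recurs, because reproducibility supports binding even when most patches fail.
6. Confirm the shortest retained fragment by pull-down before scaling up, since the fraction does not measure affinity.

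Evidence for such low rates is narrow, and step 1 checks whether they apply to your proteins.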